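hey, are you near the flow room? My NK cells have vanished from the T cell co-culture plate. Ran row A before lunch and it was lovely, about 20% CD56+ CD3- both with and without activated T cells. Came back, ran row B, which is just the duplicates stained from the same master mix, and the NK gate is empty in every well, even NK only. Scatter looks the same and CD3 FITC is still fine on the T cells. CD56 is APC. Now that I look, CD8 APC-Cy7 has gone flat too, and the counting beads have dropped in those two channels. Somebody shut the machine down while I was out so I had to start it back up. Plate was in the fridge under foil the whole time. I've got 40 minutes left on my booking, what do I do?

It sounds like the red laser didn't come back after the restart, and your NK cells are almost certainly still there. APC and APC-Cy7 both use it, while FITC and scatter use the blue. The beads dropping too points to the machine rather than your staining.

Stop acquiring, put the plate back in the fridge, and do this:

1. Check that the red laser is enabled in the software and at any separate switch. If it was off, give it 10 to 15 minutes to warm up. Message the facility staff now, and ask the next user for extra time.
2. Meanwhile, compare the APC and APC-Cy7 voltages with a row A file, since a restart can load defaults. Restore the morning's settings if they differ.
3. If the laser is on and voltages match, suspect the laser delay, which unstable sheath pressure can throw off. Check that the tank is filled and sealed, bleed the filter, and prime with no sample loaded. Run the QC beads if you're allowed, as they check the laser and reset the delay on many machines.
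4. Test with counting beads alone or leftover row A. No signal even at higher voltage suggests the laser is off or the delay is far out, while weak, broad or drifting peaks suggest fluidics or warm-up. Once the peaks match this morning's, rerun what's left of row B.

If it isn't back with 15 minutes to go, move to another cytometer with a red laser, taking your compensation controls and any leftover row A. Otherwise, fix in 1 to 2% paraformaldehyde for 15 to 20 minutes, wash, and keep cold and dark to run tomorrow. APC-Cy7 degrades in fixative, so don't leave the cells in it, and fix the controls too. Washing loses cells and beads, so trust only percentages afterwards.

Row A is still good data. Mark the failed row B files so nobody averages them in.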